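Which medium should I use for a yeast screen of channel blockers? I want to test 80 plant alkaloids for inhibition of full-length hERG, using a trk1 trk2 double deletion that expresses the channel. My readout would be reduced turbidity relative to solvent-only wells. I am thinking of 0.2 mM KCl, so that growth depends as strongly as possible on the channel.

You would have no growth to inhibit. hERG rescues at 5 and 10 mM KCl, but fails below 2 mM. This is known from one strain, with mixed results across labs, and doesn't establish that blockers are detectable. In your strain and medium, run washed hERG and empty-vector cells through a replicated KCl series. Find the largest consistent gap with the vector flat, and confirm that a nonconducting mutant with matching surface expression doesn't rescue there. Try the alkaloids at that concentration only if both checks pass; otherwise, check expression and switch assays.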